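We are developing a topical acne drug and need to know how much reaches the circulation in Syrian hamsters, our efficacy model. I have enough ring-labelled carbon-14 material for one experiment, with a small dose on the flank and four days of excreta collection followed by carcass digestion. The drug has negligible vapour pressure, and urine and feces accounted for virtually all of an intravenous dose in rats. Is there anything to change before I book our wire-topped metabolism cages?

Your only evidence that excreta capture the label comes from another species dosed by another route. Hamsters might oxidize the labelled carbon to CO₂, whatever the parent's vapour pressure, and wire tops would let that absorbed material escape uncounted. Losses of around a quarter of absorbed label are possible in dermally dosed mice. That rests on little evidence and predicts no hamster value, so use your one experiment to measure it. An oral hamster pilot would not settle the matter.

Book sealed glass flow-through chambers, one per animal, and shield the flank from grooming. Pull the exhaust through four ice-cooled traps, the first two containing isopropanol and the last two 1 N NaOH. Swap them at 4, 8, 12 and 24 hours and daily afterwards. Count each one, shortening the interval if a backup trap shows breakthrough.

Add CO₂ and exhaled volatiles to urine, rinse, feces, gut contents, tissues and carcass, keeping washed flank skin separate. Look for 90–110% recovery, with a shortfall that is small beside the amount absorbed.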